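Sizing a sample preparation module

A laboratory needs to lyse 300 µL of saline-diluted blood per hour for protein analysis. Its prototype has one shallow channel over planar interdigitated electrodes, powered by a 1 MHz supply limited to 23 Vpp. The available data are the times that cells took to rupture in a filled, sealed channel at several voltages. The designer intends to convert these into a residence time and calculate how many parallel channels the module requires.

These times cannot set the channel count. Negative dielectrophoresis holds stationary cells over the weak-field electrode centres, so their eventual rupture may reflect heating. Flowing cells repeatedly cross the strong-field edges and lyse more readily.

Measure the minimum voltage at several continuous flow rates, lowering it stepwise until cells seen at the inlet also emerge at the outlet. Allow several transit times, exclude trapping, and reject runs nearing 50 °C. Divide 300 µL/hr by the highest rate that clears below 23 Vpp, verified by effluent counts, and round up. Retain the tested channel dimensions.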